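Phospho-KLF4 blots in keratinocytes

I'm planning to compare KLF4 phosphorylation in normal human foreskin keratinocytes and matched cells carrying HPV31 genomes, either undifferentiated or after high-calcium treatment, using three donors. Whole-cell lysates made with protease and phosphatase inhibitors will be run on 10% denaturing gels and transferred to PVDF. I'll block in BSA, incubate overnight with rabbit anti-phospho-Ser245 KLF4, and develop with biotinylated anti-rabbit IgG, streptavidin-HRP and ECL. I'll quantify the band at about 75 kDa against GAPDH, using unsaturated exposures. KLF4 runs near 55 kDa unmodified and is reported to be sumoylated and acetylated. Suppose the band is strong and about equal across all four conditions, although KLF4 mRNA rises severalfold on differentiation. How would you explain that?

My first question is whether this band is KLF4 at all. It runs about 20 kDa above the unmodified protein. Acetylation adds almost no mass, while one SUMO could give that shift. But sumoylated forms are usually a small fraction of a protein, and they are readily lost in lysates without a SUMO protease inhibitor such as N-ethylmaleimide. A strong, constant band would need an abundant species that is both phosphorylated and sumoylated and that also ignores differentiation. Protein phosphorylation need not follow mRNA, but that is a lot to assume.

Then I look at what else the detection system sees. Streptavidin-HRP binds any biotinylated protein on the membrane, and whole-cell lysates contain mitochondrial carboxylases with covalently attached biotin that survives denaturing gels. The alpha subunits of propionyl-CoA carboxylase and methylcrotonyl-CoA carboxylase run at roughly 72 to 75 kDa. They routinely give strong streptavidin signals, and I would expect these housekeeping enzymes to be fairly similar across the four conditions. BSA blocking will not mask them, and unsaturated exposures and GAPDH normalisation will simply measure them accurately. This accounts for the size, strength and constancy together. A further band near 130 kDa, from pyruvate carboxylase, would support it.

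The primary antibody could also cross-react with an unrelated protein, but I would pursue that only if the band proves to need the primary.

My explanation is therefore that the band is most likely endogenous biotinylated carboxylase and says nothing about KLF4 phosphorylation. I would run a duplicate blot with streptavidin-HRP alone, expecting the band to persist. Then I would switch to a directly HRP-conjugated anti-rabbit secondary, probe total KLF4 alongside, and look near 55 kDa. Before quantifying any band as phospho-KLF4, I would require it to disappear with phosphatase treatment and fall with KLF4 knockdown.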